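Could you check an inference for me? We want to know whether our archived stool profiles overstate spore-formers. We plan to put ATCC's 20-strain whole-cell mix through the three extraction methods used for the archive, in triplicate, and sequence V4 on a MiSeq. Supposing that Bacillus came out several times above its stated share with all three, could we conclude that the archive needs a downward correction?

Your correction would carry an error measured in one manufactured material over to quite different specimens. That works only if the error belongs to the method. A reference can have peculiarities of its own, and these turn up in every method tried on it, looking just like a universal bias.

Here the reference is the ATCC mix, which is known to give Bacillus at over 30% of reads against a nominal 6%, even with methods that do well on other material. Nobody knows why. Tough Gram-positive walls would predict a shortfall. You could end up dividing sound stool abundances by five.

So that result would not justify a correction, because a whole-cell mock can miss its label for reasons specific to the product. Add an independent one, such as Zymo's eight-bacterium mock, and extract both at least in duplicate with each method. Sequence a matching DNA standard to reveal errors arising after extraction. Then calculate observed-to-expected ratios by genus, allowing for 16S copy number. If Bacillus is badly inflated everywhere, examine the steps that your methods share. If all three recover the second mock within about threefold and severely distort only the ATCC cells, report that anomaly, and use it neither to rank the methods nor to adjust the archive.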